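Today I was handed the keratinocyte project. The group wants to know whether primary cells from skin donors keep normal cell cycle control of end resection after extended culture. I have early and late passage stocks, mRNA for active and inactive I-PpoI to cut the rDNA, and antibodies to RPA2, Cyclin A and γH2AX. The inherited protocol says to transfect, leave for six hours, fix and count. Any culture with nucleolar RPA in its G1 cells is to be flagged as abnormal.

My worry is that a healthy culture could fail this test. With I-PpoI mRNA, the restriction to S/G2 is clearest in the first couple of hours. G1 cells start collecting RPA at about hour four, so by hour six I could be flagging an ordinary response. Adding donors would only repeat the mistake.

I therefore need fixations at 0, 1, 2, 4 and 6 hours for each passage. If cells run short, I will protect the two-hour sample. I cannot assume that keratinocytes keep that schedule, since it is known from very few lines. My deciding sample will be the earliest with clear damage in both Cyclin A classes and RPA above background in S/G2.

Older cultures might also transfect poorly, and uncut G1 cells would look reassuringly negative. I will check that early γH2AX matches between classes at each passage, and add a nuclease stain if I can.

For scoring, the inactive enzyme gives me my threshold. I will count RPA in the nucleolar interior and at the rim, because looking only at caps would miss early foci, and caps themselves prove nothing about resection. Each point on my graph will be RPA-positive damaged cells over all damaged cells, with separate G1 and S/G2 lines for each culture. I also want extra wells to show that the signal drops with an MRE11 inhibitor and comes with phospho-Ser4/Ser8 RPA2.

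What would concern me is substantial G1 signal in the early sample from old cultures when young cultures have little. Lines that start apart and meet later would mean that prompt resection is still under cell cycle control. I will log that late G1 rise separately. It may reflect persistent breaks from recutting, but that is untested, and my curves would look the same if G1 resection were just slow.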